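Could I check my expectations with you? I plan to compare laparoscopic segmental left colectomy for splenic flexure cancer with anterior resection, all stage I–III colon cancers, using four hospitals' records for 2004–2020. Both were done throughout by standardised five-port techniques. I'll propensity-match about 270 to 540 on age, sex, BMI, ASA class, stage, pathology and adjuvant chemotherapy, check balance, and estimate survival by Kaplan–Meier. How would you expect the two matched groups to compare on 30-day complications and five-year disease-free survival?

I'll follow a patient from diagnosis to the curve. Tumour site determines the operation, so I'm comparing site and procedure together. Flexure cancers obstruct more often, but emergencies treated by open surgery drop out, leaving more comparable patients. At operation, both procedures remove the tumour and its draining nodes and leave one anastomosis. Flexure mobilisation may take longer, but I see little reason for substantially more leaks or residual disease.

Next comes matching, which leaves calendar year behind. Could 17 years of changing care distort things? The mix of operations would have to shift markedly over time, alongside a sizeable change in outcomes. Roughly, a 20-point imbalance in era multiplied by a five-point improvement gives only one point of bias. With both operations standardised throughout and chemotherapy matched, I doubt it matters, and year is easily added to the balance check.

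Finally, events must reach the records. Some recurrences will be diagnosed elsewhere and recent patients may be censored early, but that should affect both groups similarly.

I'd expect similar 30-day complication rates, roughly 10–20% depending on definitions, and similar five-year disease-free survival, roughly 75–85%, with no significant difference, although gaps of a few points could go undetected.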